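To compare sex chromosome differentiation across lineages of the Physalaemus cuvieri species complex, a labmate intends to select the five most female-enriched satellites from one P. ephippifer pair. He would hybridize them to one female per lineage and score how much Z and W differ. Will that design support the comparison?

It could miss real differences. Ratios disregard position and include autosomal copies, so a polymorphism can rank first, while an unbiased family marks different Z and W arms in P. ephippifer, a contrast absent in less differentiated relatives. Each failure has essentially one family behind it.

He should follow a mixed first panel with abundant biased families, retaining rare ones with ratios of at least 2 or no male reads, which work for W in a fish. Before comparing lineages, map the leader and two or three abundant unbiased families, considering the commonest, in several animals per sex.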